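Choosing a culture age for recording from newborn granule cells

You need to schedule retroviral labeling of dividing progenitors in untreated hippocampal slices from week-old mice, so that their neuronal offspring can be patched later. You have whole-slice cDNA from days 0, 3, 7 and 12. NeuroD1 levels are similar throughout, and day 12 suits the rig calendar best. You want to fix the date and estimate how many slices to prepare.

Bulk values sum RNA from every cell in the slice, whatever its stage. In culture, NeuroD1 can therefore look unchanged while granule cell production falls roughly tenfold, so day 12 may yield few labeled neurons. Before scheduling, assay DCX and Hes5 in your cDNA, normalized to a reference gene and day 0. Expect about half by day 3 and a quarter later. If they fall, label as soon after cutting as practical. These figures are provisional and understate the loss, so base slice numbers on pilot counts of labeled Prox1-positive cells.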